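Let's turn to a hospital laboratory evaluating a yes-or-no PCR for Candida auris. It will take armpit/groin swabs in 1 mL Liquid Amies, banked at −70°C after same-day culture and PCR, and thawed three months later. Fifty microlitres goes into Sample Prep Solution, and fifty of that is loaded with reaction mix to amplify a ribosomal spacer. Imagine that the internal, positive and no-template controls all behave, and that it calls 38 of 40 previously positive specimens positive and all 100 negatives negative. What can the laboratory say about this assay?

With the controls behaving, we can treat the runs as valid and look at the two misses. Could DNA have degraded during banking? For that to matter, storage would have to remove enough target to push a specimen below the detection limit. At −70°C, nuclease activity is essentially halted, three months is a short time, and a single thaw does little to a short PCR target present in many copies per cell. Even yeast killed by freezing remains detectable. A specimen already at the detection limit can go either way on any repeat, and any storage loss would only make the assay look slightly worse, by two specimens at most. We can therefore take the counts as they stand.

We have 38 of 40 positives detected and 100 of 100 negatives correctly called. The laboratory can say that the assay agrees well with the original results on these banked swabs, with 95% positive agreement (95% confidence interval roughly 83–99%) and 100% negative agreement (roughly 96–100%).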